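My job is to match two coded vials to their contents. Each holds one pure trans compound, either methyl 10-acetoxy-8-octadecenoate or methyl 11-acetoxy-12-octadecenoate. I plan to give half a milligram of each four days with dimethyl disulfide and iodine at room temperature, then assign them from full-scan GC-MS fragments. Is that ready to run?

Both molecules have a vulnerable group beside the reagent's target, so preparation may alter more than I intend. Restoring copper and zinc to the enzyme SOD1, for instance, can oxidize its cysteines while filling its metal sites.

These allylic acetates will indeed mostly lose acetate, each giving a pair of mono(methylthio) alkenes and only minor tris(methylthio) products. That erases which end of the three-carbon unit held the oxygen.

Could it make me swap the labels? Only if both candidates shared that unit. One spans carbons 8 to 10 and the other 11 to 13, and the sulfur stays within each. Their fragments must still differ, and I need no separate experiment to place the oxygen.

I will run it as planned. The vial giving m/z 199 and 229 holds the 10-acetoxy ester, and the one giving 157 and 271 holds the 11-acetoxy ester.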